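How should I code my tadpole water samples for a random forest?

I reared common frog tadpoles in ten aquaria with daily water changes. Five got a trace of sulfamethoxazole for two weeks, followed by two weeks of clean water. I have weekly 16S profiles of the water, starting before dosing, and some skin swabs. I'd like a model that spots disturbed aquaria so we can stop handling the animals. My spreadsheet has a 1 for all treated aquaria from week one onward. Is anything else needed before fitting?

Best answer: Rebuild that column from the water profiles. In fish tanks, a low-dose shift can take two weeks to become clear, then fade within a week of washout while skin remains altered. If your aquaria behave similarly, up to three quarters of your positives could resemble controls, inviting false alarms and a forest that memorises aquaria.

Using training aquaria only, take each week separately:

1. Subsample to equal depth and calculate Bray–Curtis dissimilarities.
2. Run PERMANOVA against that week's controls, permuting whole aquaria. With eight aquaria, chance alone gives an average R² of 1/7.
3. Assign a 1 only if treated-to-control distances clearly exceed control-to-control and pre-dose distances.

Controls and baselines get 0. So does control-like washout water, with its exposure history stored elsewhere. Drop ambiguous weeks, which may include the first. Then see whether scores rise and fall in the held-out aquaria.

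The fish timings rest on little evidence and may not transfer to tadpoles, so let this check decide. Keep some swabbing too, since normal-looking water cannot establish that the animals recovered.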